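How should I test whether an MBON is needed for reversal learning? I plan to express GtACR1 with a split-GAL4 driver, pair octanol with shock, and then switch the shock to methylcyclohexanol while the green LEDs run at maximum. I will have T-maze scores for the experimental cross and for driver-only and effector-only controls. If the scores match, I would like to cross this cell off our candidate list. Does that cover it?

Matching scores would tell you only that you detected nothing at maximum. In some mushroom body output neurons, silencing changes reversal learning at a low light dose and has no detectable effect at the highest. Your design would cross off such a cell even though it contributes.

Use three doses, including a low one alongside your maximum, and run both genetic controls at each. Keep the bright condition, especially if you later add activation, where an effect sometimes appears only at the top dose. Record irradiance at the flies, pulse pattern and duration, because LED percentages do not transfer between chambers with different diffusers. Check that the flies move normally, too, since a maze score depends on their being able to choose.

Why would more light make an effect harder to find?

Nobody knows. Opsin and membrane biophysics, feedback in the network, and behavioral effects of the light are all candidates. It is not even settled that the learning effect really gets smaller. A modest, constant effect plus sampling noise could reach significance at some doses and miss at others. Either way, testing several doses finds effects that a single dose misses. The pattern rests on two cell types, MBON-γ2α′1 and MBON-β′2mp, so your series is also the check on your own driver.

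For the analysis, estimate the difference between experimental flies and each control at each dose. Fit score against genotype, dose and genotype by dose, and say that doses differ only if the interaction supports it. A significant result in dim light beside a nonsignificant one in bright light is not enough. If just one dose shows an effect, repeat it with fresh flies, and report all three regardless.

Keep the cell on your list if an effect holds up. Set it aside for this task only if every dose is null and you have verified that GtACR1 works in it.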